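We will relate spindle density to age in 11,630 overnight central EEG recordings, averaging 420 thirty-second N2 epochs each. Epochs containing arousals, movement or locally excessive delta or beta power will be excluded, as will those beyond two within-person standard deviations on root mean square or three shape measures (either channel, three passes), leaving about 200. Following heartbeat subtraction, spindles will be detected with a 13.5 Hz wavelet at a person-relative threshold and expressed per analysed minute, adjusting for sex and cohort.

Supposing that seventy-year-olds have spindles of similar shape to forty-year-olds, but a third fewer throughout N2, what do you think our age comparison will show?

Losing more than half the epochs is the first thing I would weigh, since the remainder might not represent N2. Your filters could remove some spindle-rich epochs, especially those with K-complexes. But you divide by analysed minutes, and your supposed deficit runs throughout N2, so it should be present in whichever parts survive. Losing the same proportion of spindles at both ages leaves the ratio unchanged. To erase the difference, filtering would have to lower density in the younger group by a third more, in relative terms, than in the older group. That is implausible with within-person limits on broadband measures, which are driven mostly by slower activity. The remaining 100 minutes or so also provide plenty of events.

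The person-relative threshold has a more predictable effect. Spindles contribute to the baseline used to set it, so someone with fewer spindles gets a slightly lower threshold and a few more marginal detections. As a rough illustration, if spindles occupy 3% of the time at ten times background wavelet power, removing a third lowers mean power from 1.27 to 1.18 times background. That is about 7% in power, or under 4% in amplitude. Together with any false detections common to both ages, this could soften the decline, but cancelling it would require detecting half as many events again in the older group. Similar spindle shape also gives little reason for the wavelet to favour either age.

I expect your comparison to show clearly lower spindle density at seventy than at forty, close to the true one-third reduction and perhaps a little smaller, roughly 25–33%. For example, 2.0 per minute at forty would become about 1.35–1.5 at seventy. The exclusions may shift the absolute densities somewhat, but the age association should come through with the analysis as planned.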